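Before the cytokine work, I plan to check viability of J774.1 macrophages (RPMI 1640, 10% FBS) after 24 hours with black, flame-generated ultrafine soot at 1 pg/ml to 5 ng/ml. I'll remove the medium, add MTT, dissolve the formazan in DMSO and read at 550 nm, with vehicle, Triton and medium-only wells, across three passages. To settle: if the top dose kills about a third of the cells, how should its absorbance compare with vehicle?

The top-dose wells should read about two-thirds of vehicle after subtracting the medium-only blank. If vehicle gives a corrected absorbance of 0.90, for example, I should expect about 0.60, with Triton close to zero.

MTT reduction is roughly proportional to the number of metabolically active cells, provided that the wells are within the linear range and the survivors reduce the dye at their usual rate. Losing a third of the cells therefore removes about a third of the formazan.

Soot does absorb at 550 nm, and particles attached to or inside macrophages will remain when I remove the medium, so could it mask the loss? Assuming 200 µl in a 96-well plate, the top dose supplies only 1 ng per well. Soot absorbs roughly 10 m² per gram, so that nanogram would block about 0.0001 cm² of a 0.32 cm² well. Even with every particle retained, the added absorbance would be of the order of 0.0001, against an expected drop of about 0.3. Adsorption of the dye is equally negligible, because each well produces micrograms of formazan, thousands of times the mass of the soot. These interferences become relevant at doses in the µg/ml range.

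I can run the assay as planned, express each passage relative to its own vehicle wells, and read a top-dose value near 67% as the loss of about a third of the viable cells.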